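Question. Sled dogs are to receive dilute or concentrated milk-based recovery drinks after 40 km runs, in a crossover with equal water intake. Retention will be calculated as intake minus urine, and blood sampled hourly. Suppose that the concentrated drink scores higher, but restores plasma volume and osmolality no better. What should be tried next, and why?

Model answer. The score is an aggregate being read as one of its parts. Such a figure runs high when other parts are substantial, and it can misrank candidates when those parts vary. In gland RNA sequencing, for example, whole-transcript counts can rank a scarce peptide highly because, for unknown reasons, reads pile up outside the coding region.

Here, "retained" water includes faecal water as well as water that the dog has gained. The concentrated drink may only be shifting losses from kidney to bowel, and so be wrongly preferred.

In people, concentrated milk drinks can be malabsorbed after hard exercise, even without known lactose intolerance, and extra stool water can cancel the urine saved. In dogs this is a suspicion to test. Repeat both treatments, collecting faeces separately from urine for at least four hours and watching for later diarrhoea. Weigh and dry the faeces, then subtract their water for each dog and drink. If bowel losses explain the disagreement, the concentrated drink's lead should shrink or disappear.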